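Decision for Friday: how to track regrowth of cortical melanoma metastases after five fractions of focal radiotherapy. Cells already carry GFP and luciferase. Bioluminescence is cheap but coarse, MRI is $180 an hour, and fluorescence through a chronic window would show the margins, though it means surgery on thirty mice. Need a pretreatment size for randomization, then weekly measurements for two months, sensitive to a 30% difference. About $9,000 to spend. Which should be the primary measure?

Make MRI volume at one prespecified time the primary endpoint, and use weekly bioluminescence for the regrowth curve. Weekly MRI is out of reach: at 20 minutes per mouse, nine rounds would cost $16,200. Bioluminescence alone is usually too variable to resolve 30% with thirty mice.

I would divide the money this way:

- Spend $3,600 on two MRI rounds, one just before treatment for randomization stratified by volume, and one before you expect the first humane endpoints. Use gadolinium-enhanced T1 images with slices of 0.5 mm or less, plus a quick T2 for edema and hemorrhage.
- Allow about $3,000 for bioluminescence, depending on local rates. Image five mice at once after 150 mg/kg intraperitoneal luciferin, taking a series over roughly 10 to 25 minutes to catch the peak. Clip the fur consistently and take two baselines.
- Keep $2,400 for a third MRI round and histology, since enhancement after radiation is not always viable tumor.

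Analyze log volume with baseline as a covariate, and use time to bioluminescent regrowth as a secondary endpoint. Two groups of fifteen give about 80% power for a 30% reduction only if the remaining variation between animals is around 35% or less, so avoid a third arm. Repeat any sudden signal loss the next day, as it is often a missed injection.

Windows are the better choice if invasion at the margin is the real question. They measure size poorly because GFP imaging misses deep growth, and clarity may not last two months. If the line is heavily pigmented, melanin will compromise both optical methods, making the third MRI round more valuable.

Before Friday, ask whether the MRI facility can scan three or four mice simultaneously. If it can manage six or more an hour, weekly MRI costs at most $8,100 and could replace bioluminescence.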